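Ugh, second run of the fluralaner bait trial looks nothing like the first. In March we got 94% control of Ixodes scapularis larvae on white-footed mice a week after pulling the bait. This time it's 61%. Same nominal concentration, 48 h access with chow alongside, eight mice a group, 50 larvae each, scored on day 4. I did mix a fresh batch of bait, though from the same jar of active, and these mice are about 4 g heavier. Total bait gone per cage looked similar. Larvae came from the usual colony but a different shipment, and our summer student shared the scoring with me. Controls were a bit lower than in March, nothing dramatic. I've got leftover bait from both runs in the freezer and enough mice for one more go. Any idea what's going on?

My best bet is underdosing from a weak or unevenly mixed new batch. Heavier mice eating the same amount also get roughly 15 to 20% less per kilogram.

Before using more mice, send several pieces of each frozen bait for HPLC. Low or patchy content points to mixing. Meanwhile, look at individual counts, since one underdosed mouse can produce every survivor, and cage totals hide uneven intake. Split the counts by scorer too, as dead attached larvae are easily called alive. If either run inferred feeding by subtracting attached counts, it may overstate efficacy, because microscopy misses many feeders. The slightly lower controls can't explain this drop.

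For the last run, dissolve the active before blending, house singly, weigh intake and score blind. Calculate efficacy from replete larvae per mouse, collected twice daily from water moats, then follow them through molting. Compare old, second and remixed bait against controls using one larval shipment, and save plasma. If even March's bait fails despite good plasma levels, suspect the larvae.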